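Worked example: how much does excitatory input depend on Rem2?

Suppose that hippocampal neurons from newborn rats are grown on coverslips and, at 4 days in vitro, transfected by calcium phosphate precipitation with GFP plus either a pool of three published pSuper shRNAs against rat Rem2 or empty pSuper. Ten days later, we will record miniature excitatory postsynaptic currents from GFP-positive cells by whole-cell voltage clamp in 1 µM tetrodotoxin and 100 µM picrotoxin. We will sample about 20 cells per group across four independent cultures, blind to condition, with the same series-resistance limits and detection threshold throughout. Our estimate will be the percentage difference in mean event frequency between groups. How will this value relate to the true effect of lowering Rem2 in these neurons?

If I imagine this estimate turning out wrong despite clean recordings, where would the error have entered? Blinding, series-resistance limits and a common threshold protect the measurement, and empty pSuper matches the transfection. But empty pSuper makes no hairpin, so everything a hairpin does besides lowering Rem2 gets counted as a Rem2 effect.

How much could that be? Three hairpins bring at least three seed sequences, each able to repress many unintended transcripts. Calcium phosphate delivers many plasmid copies per transfected cell, and ten days of strong expression can also compete with endogenous microRNA processing. This happens just as dendrites and synapses are forming, processes sensitive to both disturbances. Losing even a fifth of the synapses this way could rival the effect I want to measure, and that seems quite plausible. Prior publication doesn't establish specificity in these cells, and confirming knockdown wouldn't either.

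Incomplete knockdown worries me less, since the question concerns lowering Rem2 rather than eliminating it.

I therefore expect lower event frequency in the shRNA group, with the percentage probably overstating the true Rem2 effect. Much or even all of the drop could be off-target, and this design cannot tell me the share. I would add a non-targeting hairpin at matched dose, verify knockdown, test the hairpins separately and, most importantly, restore near-normal Rem2 with a construct resistant to all three. I would attribute to Rem2 only the part that is rescued, ideally confirming it by CRISPR disruption.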